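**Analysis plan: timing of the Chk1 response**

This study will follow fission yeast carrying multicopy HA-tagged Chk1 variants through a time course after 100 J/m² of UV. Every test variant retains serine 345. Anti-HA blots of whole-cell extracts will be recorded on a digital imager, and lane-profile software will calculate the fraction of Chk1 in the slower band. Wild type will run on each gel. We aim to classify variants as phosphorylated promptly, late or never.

Assigning "never" to a flat profile could misclassify a phosphorylated variant. Multicopy D469G is phosphorylated after UV without showing a shift in whole-cell extract. A wild-type peak establishes only that the wild-type response is measurable, and software cannot quantify a band the blot fails to reveal.

Clear damage-induced shifts will be accepted directly. Shift-negative time points supporting a "late" or "never" call will first be retested.

For each, we will immunoprecipitate Chk1 with anti-HA from 10 mg of extract protein containing phosphatase inhibitors. Equal portions will be run on 8% gels and probed separately for phospho-S345 and HA. Untreated cells, wild type and S345A will be processed in parallel.

A reproducible, UV-induced phospho-S345 band that S345A lacks will count as positive regardless of strength, without implying why the shift was missed. Runs with poor recovery or failed controls will be repeated. We will drop the "never" category and report blanks with comparable Chk1 recovery and a strong wild-type signal as "no detectable S345 phosphorylation" at the times tested.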